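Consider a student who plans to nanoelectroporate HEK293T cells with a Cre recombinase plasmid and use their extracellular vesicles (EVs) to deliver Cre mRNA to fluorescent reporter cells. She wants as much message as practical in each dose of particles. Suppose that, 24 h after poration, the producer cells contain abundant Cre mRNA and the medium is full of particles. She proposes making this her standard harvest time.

**Question 1. Would those two readings show that her EVs are well loaded?**

They would not, because neither measures mRNA in EVs. In human mesenchymal stem cells given plasmid by nanoelectroporation, EV mRNA is greatest at about 8 h and then decreases rapidly, although the cells retain high levels for over a day. Their particle release peaks after the cargo does and rises sharply even without plasmid. A culture can thus look excellent on both readings while adding poorly loaded EVs to the pool.

**Question 2. Can she simply adopt the 0 to 16 h collection used for those stem cells?**

That timing is untested for HEK293T cells and Cre, so she cannot presume either a matching peak or slow export. She should locate her own peak as follows.

1. Begin collecting directly after poration, using medium with exosome-depleted serum.
2. Take off all the medium and replace it every 4 h until 24 h, saving each portion separately.
3. Centrifuge each portion at 2000×g for 30 min, then isolate EVs by tangential flow filtration and size exclusion at 4 °C.
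4. Count the particles in every portion.
5. Measure Cre mRNA by RT-qPCR on DNase-treated EV RNA. Run a control without reverse transcriptase, since residual plasmid would otherwise pass for cargo.
6. Compare total Cre mRNA and Cre mRNA per particle across the six intervals.

**Question 3. Suppose EV mRNA is highest from 4 to 8 h, release is highest from 8 to 12 h, and only the first three portions carry much transcript. Which window should she choose?**

The window must cover the cargo peak, and it should take in the release peak when those EVs still carry the message, as they do here. Later portions would lower the Cre mRNA in each dose. With these readings, she should collect from 0 to 12 h.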